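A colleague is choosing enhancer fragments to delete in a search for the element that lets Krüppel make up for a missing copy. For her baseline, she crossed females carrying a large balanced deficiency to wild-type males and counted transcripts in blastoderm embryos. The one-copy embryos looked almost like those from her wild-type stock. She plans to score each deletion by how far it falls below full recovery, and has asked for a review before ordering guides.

An early embryo transcribes its genes in cytoplasm made by its mother. These mothers lack one copy of many genes, which can alter their eggs and raise even zygotic expression, so partial recovery could look complete. The screen may be chasing an inflated baseline.

Before ordering, she should run the cross in both directions, side by side. Her baseline should come from deficiency fathers and wild-type mothers, compared with controls from mothers of that same genotype. With R as mean one-copy signal over mean two-copy signal, the fraction recovered is 2R − 1.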